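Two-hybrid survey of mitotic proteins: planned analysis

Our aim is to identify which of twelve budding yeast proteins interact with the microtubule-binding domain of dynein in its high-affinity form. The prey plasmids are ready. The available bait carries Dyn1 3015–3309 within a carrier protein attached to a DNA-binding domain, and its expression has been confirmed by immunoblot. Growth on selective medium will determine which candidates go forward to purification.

The bait must be rebuilt before any candidate is scored negative. Its boundaries put the stalk helices in the weak 89:82 register, so a real partner may fail to activate the reporter despite good expression.

The primary bait will be Dyn1 3097–3220 grafted onto seryl-tRNA synthetase (SRS), flanked directly by 23 residues of the outgoing SRS helix and 29 of the return helix. Simply moving the start to 3019 would restore the 85:82 register, but full strong binding would still need a K3077C/A3250C disulfide, which the reducing nucleus is unlikely to support. We reserve that cross-linked 3019–3309 fusion for testing stalk contacts in non-reducing buffer.

Purified graft will be checked against excess polymerized tubulin, T, using fraction bound = Bmax × T/(Kd + T). We anticipate a Kd of roughly 1 µM.

Every prey will then be paired with the graft, the old bait, and kinesin on SRS. Growth with the graft but not kinesin qualifies a candidate. Because the graft's conformation is only inferred, claims of state preference will require whole motor domain tested without nucleotide and with ATP plus vanadate.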